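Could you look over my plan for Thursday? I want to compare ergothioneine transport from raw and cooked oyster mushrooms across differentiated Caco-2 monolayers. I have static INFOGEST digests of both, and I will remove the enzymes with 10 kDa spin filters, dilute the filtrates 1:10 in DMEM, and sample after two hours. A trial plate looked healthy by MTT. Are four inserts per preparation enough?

Change the filter before settling replication. At 1:10, a 10 kDa filtrate can sharply lower transepithelial electrical resistance (TEER) despite normal MTT, so leakage could inflate your transport. Use 3 kDa, which generally preserves the barrier at 1:10, and check ergothioneine recovery. Results differ between laboratories, so pilot both preparations and a water digest for two hours. Divide each insert's after/before TEER ratio by that of medium-only controls. Require at least 80% for both this and viability, diluting further otherwise. Tolerance of 1:5 depends on the food, so test before using it.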